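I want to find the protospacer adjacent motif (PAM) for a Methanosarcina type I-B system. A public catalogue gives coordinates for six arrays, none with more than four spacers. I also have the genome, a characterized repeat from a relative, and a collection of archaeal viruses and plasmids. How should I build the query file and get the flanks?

Those coordinates are estimates, each based on five repeats at most. A consensus drawn from so few copies can stop short, and whatever it omits is counted as part of the neighbouring sequence.

In CRISPR arrays, worn outer repeats are probably responsible, and the result is the same scrap of repeat on every spacer. Six extra bases mean four or five spurious mismatches. On the 5′ side, they also cover the PAM's position, so you would lose both targets and motif.

Build your queries by checking the spacers against each other and reassigning any shared end to the repeat. Extract the arrays with some surrounding DNA, sort them by family, and orient them using the relative's repeat. Align distinct spacers by their first bases, then by their last. Where several terminal columns are almost uniform, move the boundary to the point where uniformity ends. Search with these sequences, excluding CRISPR arrays, extend hits to full length before filtering, and take ten bases on each side from the strand matching the spacer.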